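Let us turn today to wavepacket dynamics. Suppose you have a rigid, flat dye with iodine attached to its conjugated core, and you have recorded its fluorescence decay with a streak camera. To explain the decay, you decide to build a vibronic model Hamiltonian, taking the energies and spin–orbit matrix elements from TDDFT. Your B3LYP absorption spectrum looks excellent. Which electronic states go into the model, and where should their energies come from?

A hasty model would miss the strongest couplings by keeping only low ππ* states, which scarcely interact. Their powerful partners lie higher, where an electron moves from iodine's lone pair into π*. Those are charge-transfer states, and B3LYP can set them over an electronvolt too low despite your excellent spectrum. Halve a gap and you roughly quadruple the mixing, with wavepackets just as with trajectories. So locate the lone-pair and C–I σ* states with ADC(2), insist on a functional that puts them near those energies, and build them into your Hamiltonian.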